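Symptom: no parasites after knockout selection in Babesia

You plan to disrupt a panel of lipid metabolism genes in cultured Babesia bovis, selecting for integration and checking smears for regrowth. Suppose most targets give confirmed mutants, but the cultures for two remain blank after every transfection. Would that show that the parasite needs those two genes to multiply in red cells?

The common response is to transfect once more and take another blank as proof. That still never shows what a parasite does after losing the gene. In P. falciparum blood stages, disruption by selection-linked integration can fail persistently for genes the parasite can spare. Where few targets are essential, such genes can be the majority of failures. Treat the same outcome as a risk in Babesia, and gauge it using genes known to be dispensable there.

Log both targets as undetermined, with no integrants recovered, and look for verified knockouts made by other means.

Next, run each original construct beside a redesign that removes catalytic function and a dispensable control. A blank control directs suspicion to the procedure. A successful redesign beside a blank original directs it to the construct, and that mutant, once verified, shows dispensability. Growth of the control alone decides nothing about the gene.

Shortlist unresolved genes for conditional inactivation, using a system validated in your parasite, and confirm the loss before comparing growth with uninduced cultures. Keep both marked undetermined until a verified knockout either grows or stops proliferating.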